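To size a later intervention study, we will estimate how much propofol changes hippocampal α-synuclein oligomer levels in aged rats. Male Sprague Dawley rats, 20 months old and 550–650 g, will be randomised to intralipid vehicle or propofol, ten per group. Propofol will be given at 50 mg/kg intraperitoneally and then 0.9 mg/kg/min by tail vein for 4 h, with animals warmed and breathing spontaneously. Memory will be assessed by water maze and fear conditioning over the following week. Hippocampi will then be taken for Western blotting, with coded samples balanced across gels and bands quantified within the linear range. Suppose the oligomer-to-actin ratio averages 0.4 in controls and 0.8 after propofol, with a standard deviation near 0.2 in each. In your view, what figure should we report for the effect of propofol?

The difference in means is 0.4, with a standard error of 0.2 × √(2/10), or about 0.09.

The main question is whether four hours of spontaneous breathing under anaesthesia could cause enough hypoxia, hypercapnia or hypoglycaemia to explain this. Doubling oligomer levels a week later would probably require a substantial, sustained insult. The infusion, 54 mg/kg/h, is within the usual range for rats, and the intraperitoneal loading dose is modest and absorbed gradually. Old, heavy rats are more sensitive, so some carbon dioxide retention is plausible, but prolonged severe hypoxia is less likely. Marked hypoglycaemia is also unlikely in warmed animals of this size over four hours. Oximetry and a blood gas and glucose sample would document this, but these mechanisms do not justify discounting the estimate.

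The figure to report is an increase of 0.4 in the oligomer-to-actin ratio (95% confidence interval about 0.21 to 0.59), or roughly twofold, one week after this propofol regimen. That is about two standard deviations. The later study should be sized on the reversal expected: halving the increase would need roughly 17 rats per group for 80% power at a two-sided 5% level.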